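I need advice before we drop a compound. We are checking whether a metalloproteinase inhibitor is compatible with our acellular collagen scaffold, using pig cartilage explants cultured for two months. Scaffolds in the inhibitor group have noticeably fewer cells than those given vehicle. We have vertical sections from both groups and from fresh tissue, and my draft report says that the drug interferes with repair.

That report could condemn a drug for preserving cartilage. Cells reaching a scaffold may come largely from a crumbling articular surface, which would flatter your vehicle group.

Have a blinded colleague record scaffold cells and surface erosion together in each section, rating erosion from 0 (intact) to 3 (entirely lost) against fresh tissue. Present the unadjusted difference beside the difference at comparable ratings, where these exist. Sparse colonization with smoother cartilage suggests protection and leaves impaired recruitment unproven.

Not every lab sees this association, so plot the two measures across several pigs before deciding.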